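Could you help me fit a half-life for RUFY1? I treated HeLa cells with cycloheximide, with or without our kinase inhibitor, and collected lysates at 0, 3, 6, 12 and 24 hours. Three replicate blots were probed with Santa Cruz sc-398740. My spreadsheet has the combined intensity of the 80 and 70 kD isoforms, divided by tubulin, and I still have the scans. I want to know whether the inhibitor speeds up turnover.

Go back to the scans before fitting anything. In HeLa, the 70 kD band from sc-398740 survives RUFY1 knockdown, so it is non-specific even though it runs where the short isoform should. Your combined values mix the decay of different proteins. If the unrelated one is stable and supplies half the starting signal, the curve will still read 75% after one true half-life.

1. Remeasure the 80 kD band alone, keeping the lower band out of the background box as well.
2. Calculate area × (band mean − background mean), with bands displayed bright on dark.
3. Divide by tubulin, then by the time-zero value for that series.
4. Fit ln(fraction remaining) = −kt for each replicate, and compare k between conditions. The half-life is ln(2)/k, provided the band decays appreciably during your chase.
5. Report this as the half-life of long-isoform RUFY1, since you have not measured the total pool.

The evidence for this cross-reaction is limited, so run a knockdown targeting both isoforms with your antibody lot. Signal in the new box should drop sharply.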